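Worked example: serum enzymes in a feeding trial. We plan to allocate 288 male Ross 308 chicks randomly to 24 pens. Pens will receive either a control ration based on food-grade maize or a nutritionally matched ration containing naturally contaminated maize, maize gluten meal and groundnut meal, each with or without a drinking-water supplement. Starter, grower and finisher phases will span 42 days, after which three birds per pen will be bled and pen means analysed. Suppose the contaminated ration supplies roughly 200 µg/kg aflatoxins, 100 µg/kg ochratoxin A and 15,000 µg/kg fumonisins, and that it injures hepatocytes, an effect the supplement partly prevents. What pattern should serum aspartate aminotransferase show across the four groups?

Serum aspartate aminotransferase (AST) should be highest in birds on the contaminated ration without supplement, intermediate in those on the contaminated ration with supplement, and lowest, at similar levels, in the two control-ration groups.

AST is abundant in hepatocytes and leaks into blood when they are injured. Because exposure continues through all three feeding phases, leakage should still be occurring at day 42. Preventing part of the injury removes part of the rise, while birds on the control ration have no toxin injury for the supplement to prevent.

AST also comes from skeletal muscle, which gives fast-growing broilers a substantial and variable baseline. To overturn the ranking, slower growth on the contaminated ration would have to reduce muscle leakage by as much as the liver injury adds. All groups share the same strain, sex, age and nutrient supply, and these doses should depress growth only moderately, so muscle is more likely to add scatter or narrow the gaps than to change their expected order. Averaging three birds per pen reduces some of that scatter.

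The 24 pen means, six per treatment, should be analysed for ration, supplement and their interaction. Protection appears as an interaction in which the supplement lowers AST on the contaminated ration and makes little difference on the control ration. The intermediate group need not differ significantly from both extremes to fit that pattern.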